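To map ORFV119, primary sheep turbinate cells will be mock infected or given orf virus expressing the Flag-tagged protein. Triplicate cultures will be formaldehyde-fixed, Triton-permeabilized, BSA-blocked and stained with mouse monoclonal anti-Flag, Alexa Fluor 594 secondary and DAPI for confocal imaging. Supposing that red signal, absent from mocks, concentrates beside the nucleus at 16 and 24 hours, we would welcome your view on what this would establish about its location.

Your infected cultures differ from the mocks in more than the Flag tag. They also contain viral proteins, cytoplasmic replication factories and reorganised organelles, and they may be rounding up by 16 to 24 hours. The mocks account for background from ordinary sheep cells, but any background created by infection would not cancel.

Could the antibodies therefore be staining a viral structure? Factories are dense and often lie beside the nucleus, so the position would fit. To change the interpretation, though, off-target binding would have to supply most of the concentrated signal. That would take a fortuitous Flag-like epitope, an antibody-binding protein or substantial stickiness despite blocking. Viral Fc receptors are a familiar problem with herpesviruses, but are not an established feature of orf virus, and a monoclonal anti-Flag gives little reason to expect strong cross-reaction. Some added haze is plausible, whereas a distinct, reproducible accumulation is much more likely to be the tagged protein. Cells infected with untagged virus would be a simple confirmation.

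Cell shape is the other relevant difference. Rounding gathers cytoplasm around the nucleus, which can make a uniformly distributed protein look concentrated there in a projection. Confocal sectioning largely removes this thickness effect, so it should not mislead you if the signal exceeds that of neighbouring cytoplasm within single optical sections.

I would take the result as good evidence that Flag-tagged ORFV119 accumulates in the juxtanuclear cytoplasm of infected turbinate cells at 16 and 24 hours. It would not identify the compartment, since factories, the Golgi and the centrosomal region can all occupy that area. Your DAPI channel can show whether the signal overlaps cytoplasmic viral DNA, while assigning it to a particular organelle would require a co-stain.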